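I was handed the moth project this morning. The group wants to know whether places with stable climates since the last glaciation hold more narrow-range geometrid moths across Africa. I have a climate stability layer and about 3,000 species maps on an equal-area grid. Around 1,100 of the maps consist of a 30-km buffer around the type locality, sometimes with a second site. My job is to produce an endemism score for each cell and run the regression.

Before fitting anything, I need to think about what my response would measure. If I sum 1/A, with A as mapped range area, those 1,100 moths will dominate, although many surely range far beyond their type localities. I would be modeling where lepidopterists set their lamps. If they favored climatically stable mountains, I could get a convincing but spurious relationship.

Could I floor A at two buffers? That still values a single-site moth at 18 times one covering 100,000 km². I need damping on the scale of plausible ranges, so I'll keep everything and start with 1/(A + 60,000 km²), which makes that ratio 2.5.

That constant has no validation against true ranges. I'll map 0, 5,000, 15,000, 30,000, 60,000 and 120,000 km², then pick the smallest that mostly clears the buffer-sized dots without losing well-documented small montane centers. I'll settle this before looking at climate.

Some bias will remain, so I'll include smoothed record density in the regression and report whether the stability effect depends on the constant.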